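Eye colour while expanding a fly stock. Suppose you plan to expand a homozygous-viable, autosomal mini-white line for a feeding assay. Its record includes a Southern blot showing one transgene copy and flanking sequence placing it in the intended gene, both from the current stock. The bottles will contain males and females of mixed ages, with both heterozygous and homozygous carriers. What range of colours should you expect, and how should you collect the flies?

Expect a range of shades. Mini-white eyes generally darken with age, males are often darker than females, and homozygotes are usually darker than heterozygotes. A newly emerged heterozygous female can therefore look quite unlike an older homozygous male with the same insertion.

Shade becomes a concern when an unverified stock gives different colours among flies of the same age and sex. Such a stock can hold a second insertion, and keeping the reddest flies during backcrossing can discard the intended allele. In that case each shade is kept as a line, and PCR across the transposon–gene junction decides between them.

Your stock's record already settles the matter. The blot shows that there is one copy, and the flanking sequence shows that it is in the right place. Pigment in this line therefore marks the allele you want, and differences that follow age, sex or homozygosity need no separate stocks.

Expand it as one line, identify carriers by eye colour, and match age, sex and genotype for the feeding assay as usual.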